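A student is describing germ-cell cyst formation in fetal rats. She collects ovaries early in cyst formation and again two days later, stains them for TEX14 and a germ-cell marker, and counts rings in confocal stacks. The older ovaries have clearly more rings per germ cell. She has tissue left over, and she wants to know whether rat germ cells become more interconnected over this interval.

**1. Does her count establish increased connectivity?**

No. In mouse ovaries, TEX14 accumulates on existing bridges, labeling roughly half at E12.5 and 90% at E14.5. Maturation alone can nearly double such counts.

**2. What should she count instead?**

She should count RacGAP rings joining germ cells, ignoring TEX14, and divide by germ-cell number. Requiring both markers would still exclude immature bridges.

**3. How should she use TEX14?**

She should report the fraction of those rings carrying any TEX14 as maturity. The mouse pattern is not established in rats, so she must measure this at both ages.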